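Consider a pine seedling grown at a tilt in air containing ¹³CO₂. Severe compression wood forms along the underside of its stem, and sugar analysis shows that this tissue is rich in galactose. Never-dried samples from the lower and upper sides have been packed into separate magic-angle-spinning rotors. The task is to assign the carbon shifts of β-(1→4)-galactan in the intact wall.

Most spectroscopists would begin with fast-recycled direct-polarisation INADEQUATE, which selects mobile primary-wall galactan. In compression wood, however, galactan is relatively immobile and disordered even before drying, so its broad lines overlap cellulose and yield only fragmentary assignments.

Instead, record cross-polarisation proton-driven spin diffusion (CP-PDSD) spectra of both samples identically, using 30 ms mixing to keep transfer mostly within residues. Extract galactose C4 slices at 78.5 ppm (4-linked) and 69.5 ppm (terminal). Subtract the galactan-poor upper-side slices from the compression-wood slices, initially matching cellulose at 89 ppm. Assign only peaks whose positions survive changes in scaling.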